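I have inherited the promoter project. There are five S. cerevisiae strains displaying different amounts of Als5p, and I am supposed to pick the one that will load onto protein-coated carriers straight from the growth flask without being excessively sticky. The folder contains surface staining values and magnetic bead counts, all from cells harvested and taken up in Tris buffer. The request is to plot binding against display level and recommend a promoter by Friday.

Als5p binding depends on the forces a cell has recently experienced as well as on how much protein it displays. Force is thought to gather the adhesin into high-avidity patches, and merely pelleting and gently resuspending cells can add something like two thirds to initial binding. Our carriers will meet cells that were never harvested, so these counts could lead me to a promoter that is too weak.

Can I rescale them? I don't think so. The effect is poorly characterized beyond one strain and spin setting, and it might vary with display level. Nor can I assume that a slower spin or a rest gives baseline values. I need new counts without the harvest.

I will regrow all five in synthetic medium buffered at pH 5.5 and assay them in it. MOPS at 50 mM is workable, though MES is the better buffer there. Density readings will come from samples I then discard, and any dilution will be gentle and in identical medium.

After a minimal swirl, I will ease 1 mL into each tube and add coated beads at a tenth of the cell number. Every tube gets eight minutes at 170 rpm, since a quarter of an hour of shaking would itself activate the cells. Then come the magnet, one gentle bead wash, and twenty minutes in 1 M NaOH. I will take out the beads and turn OD600 into counts with my own standard curve, remembering that aggregates contribute.

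For each strain I want triplicates from two cultures, left alone (U), pelleted and resuspended in the same medium (S), or pelleted, resuspended and vortexed for a minute at 2,500 rpm (V). S/U will tell me what harvesting adds, and V/U how inducible the strain is. Empty-vector and amyloid-impaired controls should stay flat. Only U goes on the plot that decides the promoter.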